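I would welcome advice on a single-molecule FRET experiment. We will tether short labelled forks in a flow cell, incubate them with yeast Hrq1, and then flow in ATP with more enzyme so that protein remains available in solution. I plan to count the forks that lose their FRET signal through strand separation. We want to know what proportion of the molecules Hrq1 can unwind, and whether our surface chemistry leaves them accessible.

Add a channel in which the forks never see Hrq1 without ATP. In bulk multiple-turnover reactions on short forks, Hrq1 preincubated with ATP unwinds around twice as many molecules as Hrq1 preincubated with DNA. That may or may not carry over to tethered DNA supplied with fresh enzyme, but your design alone could lead you to blame the surface for silent forks.

For the new channel, warm Hrq1 with ATP and MgCl2 for 5 min at 37 °C, then inject it while recording. Start from the solution conditions of 100 nM enzyme, 2 mM ATP and 10 mM MgCl2. In a neighbouring channel, follow your original plan with the same batch, final concentrations, and preincubation time and temperature. Match fork density and illumination, and include an enzyme-free channel to estimate bleaching.

Compare the cumulative fractions unwound once they level off. Waiting times in the new channel include DNA binding, so do not read them as unwinding times of preloaded enzyme.

If the counts are no higher with ATP first, keep your design and check the protein and surface. If they are higher, collect your counts that way and state the order.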